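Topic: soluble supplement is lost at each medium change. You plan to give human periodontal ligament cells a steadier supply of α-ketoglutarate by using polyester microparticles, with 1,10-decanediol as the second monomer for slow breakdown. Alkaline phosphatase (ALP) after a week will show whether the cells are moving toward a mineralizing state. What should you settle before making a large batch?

Make 1,8-octanediol particles first, and require the decanediol version to match them in your cells. In a mouse pre-osteoblast line, octanediol particles increase ALP, but decanediol particles can suppress it, so selecting for slow breakdown can hide a benefit. For ligament cells, this is a risk to test.

Compare equally sized particles at 20, 60 and 120 µg/mL, reading viability and ALP per cell on day 7. Include untreated wells, PLGA particles and free diol equivalent to complete hydrolysis. Let release rate decide only between formulations that prove both tolerated and active.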